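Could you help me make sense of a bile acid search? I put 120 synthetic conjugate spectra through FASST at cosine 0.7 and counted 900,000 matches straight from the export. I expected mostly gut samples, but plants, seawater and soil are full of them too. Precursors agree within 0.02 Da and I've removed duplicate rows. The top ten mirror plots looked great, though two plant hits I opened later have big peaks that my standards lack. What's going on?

Most of those environmental hits are probably false matches that wouldn't reach cosine 0.7 on their raw spectra. Your top ten show only the best of 900,000, so the two plant spectra are the more telling ones. I'd consider three causes, in this order.

1. The exported score rests on too few peaks. FASST scores simplified spectra, which probably hides peaks that contradict a match. Conjugate spectra are also often dominated by one or two ions from the amine, which unrelated compounds of similar mass can share, so your count could be many times too high. Retrieve every hit's original spectrum by USI with a script, setting aside any you can't get. Recompute the cosine on unfiltered peak lists, pairing peaks one-to-one within 0.02 Da and keeping unmatched peaks in the denominator. Start at a raw cosine above 0.7 with five or six matched peaks, tightening to 0.8 if borderline plots look poor. In positive mode, require both the conjugate ion and steroid core ions, such as m/z 319.24 and 337.25 for trihydroxy or 321.26 and 339.27 for dihydroxy bile acids.

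2. You're counting scans. Removing duplicate rows still leaves repeated scans from one file, and the same scan matching several isomeric standards. Group the isomers, count each file once per group, and divide by the searchable files of each sample type.

3. Some hits are real. A bile acid isolated together with another ion will show extra peaks and may fail rescoring, and manure, sewage, microbes or carryover can put bile acids in unexpected samples. Check whether hits cluster in a few datasets or appear in their blanks.

The quickest test is to reopen and rescore those two plant hits. Missing core ions point to a false match, whereas the full pattern in about the right ratios plus extra peaks suggests a mixed spectrum. Then tally hits per standard before and after rescoring, since a few fragment-poor queries may account for most of the excess.

Before recounting, inspect about 20 random surviving hits per sample type, and check that your filters keep convincing fecal matches. Validate on a fresh random set to estimate the remaining error. If a standard still matches indiscriminately, leave it out of the distribution analysis, and confirm any surprising occurrence by retention time in a real extract.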